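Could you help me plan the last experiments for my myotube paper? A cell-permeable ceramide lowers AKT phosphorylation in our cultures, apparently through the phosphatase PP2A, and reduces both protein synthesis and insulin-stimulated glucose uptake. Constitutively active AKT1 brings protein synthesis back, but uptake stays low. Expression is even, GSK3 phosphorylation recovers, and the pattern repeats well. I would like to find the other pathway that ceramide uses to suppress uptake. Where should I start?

Start with AKT2. Your construct replaces AKT1 while its relatives stay inhibited, and the isoforms may have different jobs. GSK3 is a shared substrate, so its recovery cannot show that every AKT function is back.

First establish which isoforms your myotubes express and ceramide inhibits. Then apply two distinct pan-AKT inhibitors separately, without ceramide, and see whether uptake falls. Also knock down PP2A during ceramide exposure. A weaker response would place uptake downstream of PP2A, although it has many other substrates.

Put most of your effort into knocking down each AKT isoform individually. Confirm that the others are spared, and measure synthesis and uptake together. You are looking for synthesis to follow AKT1 and uptake to follow a relative. Combine knockdowns if none works alone.

If these tests agree, call that relative the probable mediator, then try rescuing uptake with its active form. Look elsewhere if verified pan-AKT inhibition spares uptake or restoring all relevant isoforms fails. For now, write only that AKT1 was insufficient to restore uptake.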